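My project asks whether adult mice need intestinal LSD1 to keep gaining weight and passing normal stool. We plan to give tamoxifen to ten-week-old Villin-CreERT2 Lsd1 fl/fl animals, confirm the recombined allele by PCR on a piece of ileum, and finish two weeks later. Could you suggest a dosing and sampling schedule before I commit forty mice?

Hold back the forty until a small pilot shows that the protein is gone throughout the gut. Your PCR will be positive even if many crypts keep LSD1, and those crypts would go on making normal lining that may conceal any effect on the animal.

Give 2 mg of tamoxifen by gavage on five consecutive days, including to Cre-negative fl/fl controls. In several pilot knockouts, immunostain Swiss rolls of duodenum, jejunum, ileum and colon, using stroma as the positive reference. Escape equals LSD1-positive crypts over crypts examined, per segment and mouse. Go ahead only if it is essentially zero, and measure it again in the final animals.

Every Villin driver needs its own validation. CreERT2 can remove Lsd1 completely even though its constitutive counterpart, Tg(Vil1-cre)20Syr, is patchy. Labs do not all get the same results, which is why your sections must confirm it.

Extend follow-up to at least four weeks so that existing Paneth cells disappear. Expect slower weight gain, with diarrhea in only a minority. Lifelong loss is a separate question, for which you should use and validate JAX 021504.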